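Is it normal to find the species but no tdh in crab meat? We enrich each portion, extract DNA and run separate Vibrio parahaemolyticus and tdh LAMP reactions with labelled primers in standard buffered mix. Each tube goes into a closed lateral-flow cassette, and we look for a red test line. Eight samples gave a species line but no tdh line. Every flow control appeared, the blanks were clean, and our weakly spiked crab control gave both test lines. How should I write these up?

Write them up as "V. parahaemolyticus detected, tdh not detected in the portion tested". That pattern is ordinary, because most strains found in seafood lack tdh.

There is a type of visual LAMP for which I would hesitate. When the signal comes from a pH dye in a barely buffered mix, one primer set may amplify in food extract without producing enough acid to change the colour. With that chemistry, you validate each target in spiked food and confirm negatives for any weak or unchecked target by another readout.

Your red line forms when the strip captures labelled amplification product. Although you judge it by eye, it does not depend on the reaction becoming acidic, so that failure does not apply. The weak crab control also shows that both assays worked through your sample preparation.

Just read the cassettes within the specified time, log the controls, and quote your usual detection limit. Discard the cassettes unopened to keep product out of the laboratory. Nothing you describe calls for extra testing of those eight samples.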